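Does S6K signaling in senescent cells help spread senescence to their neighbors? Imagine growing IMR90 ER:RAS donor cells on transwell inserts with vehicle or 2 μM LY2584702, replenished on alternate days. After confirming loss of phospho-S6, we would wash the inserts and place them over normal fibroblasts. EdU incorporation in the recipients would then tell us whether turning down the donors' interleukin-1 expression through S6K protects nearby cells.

The recipient measurement lies at the end of a chain: treatment changes donor cytokines, and those may change recipient growth. For small changes along this route,

recipient change ≈ recipient sensitivity × donor cytokine change.

A result near zero therefore says little about sensitivity unless the donor change is substantial. Phospho-S6 cannot supply that term. LY2584702 shuts down S6 phosphorylation in these donors while leaving most IL1A and IL1B mRNA in place, so recipients might arrest as usual even if S6K matters.

It follows that we must measure donor cytokines, alongside treatments that lower them further. Pilot vehicle, drug, scrambled siRNA, joint S6K1/2 knockdown and 25 nM Torin1 on a common schedule, assaying both transcripts and phospho-S6 on the intended transfer day. Torin1 checks that suppression is detectable, though its target is mTOR. Resolve persistent phospho-S6 under the drug, or ineffective positive controls, before going on.

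Unless the drug clearly lowers the transcripts in that pilot, test the paracrine question with double-knockdown donors against scrambled controls.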